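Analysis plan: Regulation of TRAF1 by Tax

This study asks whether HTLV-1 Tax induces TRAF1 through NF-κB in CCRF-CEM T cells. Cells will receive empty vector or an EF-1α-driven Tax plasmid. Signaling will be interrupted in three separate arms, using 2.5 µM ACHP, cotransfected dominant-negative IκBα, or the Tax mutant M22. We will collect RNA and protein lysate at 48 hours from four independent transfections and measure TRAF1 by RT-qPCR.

Rationale. The primary comparison will be made at equal Tax protein. Because NF-κB activity stabilizes Tax in T cells, all three arms may lower the amount of inducer, and could agree even if TRAF1 responds through another pathway. Equal plasmid input, the EF-1α promoter and steady Tax mRNA do not exclude this.

Step 1. We will quantify Tax by western blot in every culture used for RNA, at the same harvest. A lysate dilution series will establish the linear range. Arms with unchanged Tax will be compared directly with the uninhibited control.

Step 2. We will measure Tax mRNA. A larger drop in protein than in transcript will suggest a post-transcriptional effect, to be examined by cycloheximide chase.

Step 3. If Tax falls, uninhibited cells will receive decreasing amounts of wild-type plasmid, with empty vector keeping total DNA constant. We will plot TRAF1 fold induction against measured Tax, covering the lowest level in any arm.

Step 4. For each blocked sample, we will read the expected induction from this curve at its Tax level and calculate:

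Fraction retained = (observed fold change − 1) / (expected fold change − 1).

Values near one will mean that Tax loss could account for the effect. Values well below one will support an additional role for NF-κB. Samples with expected induction near baseline will be declared uninformative. We will not divide induction by Tax abundance, since the response may be nonlinear.

Step 5. A short ACHP time course will test whether nascent TRAF1 RNA falls before Tax does.

Reporting. Pending these controls, reduced induction will be attributed to reduced signaling, reduced Tax, or both. This procedure has not been validated. Evidence for Tax destabilization comes from a few cell lines and varies between laboratories, so anyone following this plan should establish through Step 1 whether it occurs in their cultures.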